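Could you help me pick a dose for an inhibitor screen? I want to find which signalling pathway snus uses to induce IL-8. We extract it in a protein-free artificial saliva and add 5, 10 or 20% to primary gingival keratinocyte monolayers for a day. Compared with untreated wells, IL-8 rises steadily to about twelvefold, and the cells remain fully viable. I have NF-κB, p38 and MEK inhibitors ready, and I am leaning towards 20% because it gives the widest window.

First find out how much of that window belongs to snus. Your saliva percentage rose with your dose, and protein-free saliva alone can drive keratinocyte IL-8 up by as much as about 15-fold over that range without harming viability. You could end up mapping the response to your vehicle.

Start with a product-free pilot. Write down a tolerance based on the scatter of untreated wells, then expose cells for a day to 0, 1, 2.5, 5, 10 and 20% saliva. Read IL-8 neat, at 1:5 and at 1:25 to find a usable dilution for each condition, and include any other readout planned for the screen. Divide each blank by the untreated value. The highest percentage within tolerance is your ceiling, and it may be below 5%.

If no level qualifies, extract in medium or move to full-thickness oral tissue with saliva containing mucin and enzymes. I would favour tissue if you can afford it, as its IL-8 seems much less affected. Qualify it with 20–100% apical blanks, buffer and air-exposed controls, and check that it can detect a product response. Simply adding the proteins will not rescue your monolayers, because that recipe can raise their IL-8 too.

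Next, rebuild the snus curve with total saliva fixed at the accepted level. If you need a stronger extract, measure its contents, since tripling the loading may deliver less than triple the nicotine. Divide each result by the matched blank, and report the raw concentrations and vehicle effect too.

Choose a submaximal dose that clearly exceeds that blank. Test each inhibitor and its solvent control on both extract and blank wells. If no dose exceeds the blank, you do not yet have a snus response to inhibit.

Finally, verify that a known inflammatory stimulus works in this vehicle, and repeat in further donors. Evidence on the size of the saliva effect is thin, so let your own blanks decide.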